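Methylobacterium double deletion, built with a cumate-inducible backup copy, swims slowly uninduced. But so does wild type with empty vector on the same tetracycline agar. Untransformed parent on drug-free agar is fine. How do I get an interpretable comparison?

Try curing the plasmid, since needing a backup during construction doesn't mean the finished mutant needs it. Your slow empty-vector control means that tetracycline or plasmid burden could explain the whole effect.

Freeze the strain, then passage several cultures without tetracycline or cumate, diluting 1:1,000 once grown. Replica plate each passage and keep the earliest sensitive clones. Confirm both deletions and plasmid loss by PCR, and sequence the parent, plasmid-bearing strain and cured clones. Test any extra mutation by restoring that gene in the mutant and disrupting it in the parent. Then compare the cured mutant with plasmid-free parent and single mutants, without drug or inducer.

Pour one batch of about 0.3% agar at equal volumes, inoculate 2 µl of OD-matched exponential cultures, and incubate in a humid box at 28 to 30 °C. Use three independent cultures, put the reference strain on every plate, and measure halo expansion over several days. Check liquid growth rates and a wet mount too, since slow growth also makes small halos.

Curing may not work. Fall back on depletion if the mutant retains a plasmid that wild type readily loses, or if cured clones are very sick or need suppressors. Keep selection in the precultures, then wash gently and inoculate drug-free swim plates. Run the untransformed parent, wild type with empty vector, and the mutant with its inducible copy, each with and without cumate. Use your established cumate dose, or try roughly 10, 30 and 100 µM, with matching solvent in the uninduced plates.

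If empty-vector wild type now matches the parent, tetracycline was responsible. If it stays slow, the vector has a cost, and that strain is your proper baseline. A mutant that falls below this baseline uninduced and recovers with cumate, while the control stays unchanged, has a defect attributable to the complemented gene. Leaky expression could hide a defect, so measure residual protein and call the cells depleted.

After depletion assays, streak cells from the halo edge without selection and patch about 50 colonies onto tetracycline to check retention, including cumate if the mutant needs it. If loss is substantial, use the lowest tetracycline dose that maintains the plasmid for all vector-bearing strains, or move the inducible copy into the chromosome.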